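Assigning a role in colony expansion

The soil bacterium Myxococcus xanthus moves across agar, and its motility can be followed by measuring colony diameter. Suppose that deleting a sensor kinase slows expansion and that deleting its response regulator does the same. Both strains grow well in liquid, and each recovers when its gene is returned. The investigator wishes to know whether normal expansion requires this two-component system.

The deciding strain is one that lacks both genes. A single deletion interrupts signalling but also leaves a protein without its partner. An isolated kinase may pass phosphate to other regulators. An isolated regulator may accept phosphate from other donors and stay active, since many kinases also switch their regulators off. Both singles can thus be slow even when cells move perfectly well without the system. Complementation repairs signalling and pairing at once, so it cannot tell these causes apart. Neither can healthy growth or in-frame construction.

1. Construct the double deletion. All three deletions should be unmarked and in frame, leaving no functional domains.
2. Restore the missing gene to each single and both genes to the double, at near-native expression. Prepare empty-vector controls of the wild type and all three mutants.
3. Decide what reduction would matter, then measure all strains together using independent cultures. Compare the double directly with the wild type and each single.
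4. Base the conclusion on the double. Slow expansion that both genes rescue shows a requirement. A confidence interval excluding a meaningful reduction shows dispensability, however slow the singles are. A nonsignificant difference alone settles nothing.
5. If only the singles are slow, put each gene separately into the double. A returning defect implicates the lone protein, and a phosphorylation-site variant tests whether phosphotransfer is involved. Check expression of the remaining partner and neighbouring genes for overexpression or construction artefacts.
6. If transcripts are profiled, take the candidate regulon from the comparison of double and wild type. Regard changes seen only in singles as possible side effects.

The evidence for this pattern is narrow. Cross-talk remains a proposed explanation, and construction effects have not been excluded, which is why step 5 matters. A normal double also leaves open redundancy or a role under other conditions. The double may be omitted when the claim concerns only the loss of one gene.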